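The compound PIR3.5 is meant to show how much cell killing by the kinase inhibitor IPA-3 is a side effect. It is an isomer that spares the kinase. Yet in some leukemia lines, for unknown reasons, it kills more cells than the inhibitor, so treating it as background would explain away all the inhibitor's killing.

A saline injection has a similar job when neurons responding to painful formalin are tagged in mice. But handling and needle puncture also activate the amygdala. If tagging starts too soon, control counts rise and the response specific to formalin looks smaller.

In both cases, a control assumed to be neutral produces the very outcome being measured.

Exercise.

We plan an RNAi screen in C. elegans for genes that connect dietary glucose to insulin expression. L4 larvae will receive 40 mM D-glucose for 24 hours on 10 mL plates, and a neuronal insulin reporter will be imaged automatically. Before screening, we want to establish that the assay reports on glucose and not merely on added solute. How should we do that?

Solution. The tempting choice is L-glucose, the mirror image that worms do not metabolize. Like PIR3.5, it lacks one activity of the treatment without necessarily lacking others. Like the needle, it moves the readout: at 40 mM both glucoses lower a neuronal insulin reporter, whereas sorbitol does not. Judged against L-glucose alone, a useful assay could be rejected as osmotic.

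The needle's effect can be allowed to fade, but L-glucose is present throughout the exposure, so here we need another comparator. Prepare water, D-glucose, L-glucose and sorbitol plates together. Spread 400 µL of 1 M stock, or water, on each, and dry for a day before seeding. Use sorbitol to test osmolarity and L-glucose to test the need for metabolism. Proceed with the screen if D-glucose lowers the signal relative to both water and sorbitol, even if L-glucose lowers it just as far.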